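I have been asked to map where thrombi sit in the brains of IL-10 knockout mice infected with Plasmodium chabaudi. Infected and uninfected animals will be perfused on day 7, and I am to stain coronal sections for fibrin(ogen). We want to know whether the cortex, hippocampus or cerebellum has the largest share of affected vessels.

Will sections show what I need? They fall short early in this infection. On day 3 the coagula are fleeting and mobile, and staining is ambiguous, so dating their first appearance calls for live imaging.

My brains come from day 7, though. By then many thrombi have lodged, and perfused sections detect them. I am also asking about their distribution, including regions too deep to see through a thinned skull. I will perfuse as planned, stain both groups together, and score the fraction of positive vessels in each region on coded slides.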